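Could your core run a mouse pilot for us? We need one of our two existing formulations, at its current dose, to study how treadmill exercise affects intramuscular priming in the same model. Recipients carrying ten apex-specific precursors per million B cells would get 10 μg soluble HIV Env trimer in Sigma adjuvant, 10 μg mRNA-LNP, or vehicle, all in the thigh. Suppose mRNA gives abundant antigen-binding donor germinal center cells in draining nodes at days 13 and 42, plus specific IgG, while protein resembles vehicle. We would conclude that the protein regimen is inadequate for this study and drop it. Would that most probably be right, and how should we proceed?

What would this result have to support? It only has to choose between two existing regimens for intramuscular priming in this model. I'll judge the risks against that aim.

Are the arms equivalent apart from platform? No. Ten micrograms of RNA is not ten micrograms of antigen. The lipid particles have their own adjuvant effect, and the encoded trimer may be membrane anchored, which could help recruit rare precursors. Does that undermine the choice? I don't think so. Those features belong to the formulations you would actually use. They would matter if you claimed that protein immunogens fail generally.

Could the thigh route disadvantage the protein? It might work better by another route, or with more precursors. But your study fixes the route, dose and model, so success elsewhere wouldn't help you.

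Could we simply miss its response? An emulsion and a lipid particle may drain differently, so one sampled node could mislead. Yet serum IgG doesn't depend on which node we pick, and it also resembles vehicle. Sampling at days 13 and 42 makes a merely delayed response unlikely. A brief early response could escape us, but it would offer little for your exercise comparison.

Could the mRNA signal be nonspecific inflammation? Vehicle may not reproduce the inflammation from loaded particles. Still, inflammation alone is unlikely to yield abundant antigen-binding donor germinal center cells for six weeks, together with specific IgG. A spoiled protein batch is possible, but nothing here suggests one.

So yes, your conclusion would most probably be right. Run the three-arm pilot as planned. If you see that pattern, drop the protein regimen from this study and use 10 μg mRNA-LNP in both treadmill and sedentary mice, keeping the same injection site and precursor frequency.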